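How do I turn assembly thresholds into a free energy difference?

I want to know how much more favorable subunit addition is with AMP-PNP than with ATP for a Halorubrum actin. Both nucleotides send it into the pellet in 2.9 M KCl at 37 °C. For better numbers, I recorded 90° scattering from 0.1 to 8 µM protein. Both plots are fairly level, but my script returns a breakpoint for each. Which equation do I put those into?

A free energy calculated from those breakpoints would probably describe noise. Haloarchaeal actin can form pelletable polymer without detectable scattering, so level plots locate neither threshold.

Remeasure with a crowding agent. Start with 17.6% PEG 8000 and compare your most concentrated sample with its PEG-free twin, using 3 mM magnesium nucleotide. Tune the PEG so that ATP stands well above background while ADP does not, and rule out salt crystals. Only one protein underpins these conditions, so expect some adjustment.

Next, hold both dilution series at 37 °C for three hours in identical PEG and salt. Measure at 315 nm, check later that the readings are stable, and subtract PEG blanks. Fit I = b + m·max(0, C − Cc), with several protein concentrations C below each bend.

Then calculate ΔΔG = RT ln[Cc(AMP-PNP)/Cc(ATP)], where RT is 2.58 kJ/mol. A negative value favors AMP-PNP.

Repeat the calculation using the x-intercepts of pelleted versus total protein without PEG. Call either answer apparent, since crowding can alter the thresholds and ATP hydrolysis keeps assembly away from true equilibrium.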